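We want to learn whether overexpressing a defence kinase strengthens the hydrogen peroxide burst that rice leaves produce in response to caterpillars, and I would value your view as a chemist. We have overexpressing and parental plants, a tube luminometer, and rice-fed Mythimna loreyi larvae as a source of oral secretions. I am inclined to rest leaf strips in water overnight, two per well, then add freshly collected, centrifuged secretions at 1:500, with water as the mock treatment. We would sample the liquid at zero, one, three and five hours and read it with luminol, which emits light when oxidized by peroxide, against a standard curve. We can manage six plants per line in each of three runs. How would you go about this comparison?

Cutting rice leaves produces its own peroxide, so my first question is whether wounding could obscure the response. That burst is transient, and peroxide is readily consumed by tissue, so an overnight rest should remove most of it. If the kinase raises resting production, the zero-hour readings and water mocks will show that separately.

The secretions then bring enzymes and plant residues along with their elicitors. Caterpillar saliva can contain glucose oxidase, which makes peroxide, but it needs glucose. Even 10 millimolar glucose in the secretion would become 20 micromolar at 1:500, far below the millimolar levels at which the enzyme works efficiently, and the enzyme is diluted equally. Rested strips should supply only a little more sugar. Could the secretions pull the signal down instead? They travel with each sample into the luminol tube, yet are absent from the mocks and standards. A solute at one millimolar would still be two micromolar after dilution, possibly rivalling the peroxide and intercepting the radicals that produce light. Giving both lines the same preparation would not help if both then read as blank.

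That only establishes a suspicion. It took experiments, so far only a few, to find that this insect's crude secretions suppress luminol light even at 1:500 and can conceal the whole leaf response. The inhibitor is unidentified, but dialysis relieves the effect while retaining eliciting activity.

I would dialyse the cleared secretions against cold water through a 3.5 kDa membrane and apply the retained fraction at 1:100. Keep your time course, comparing rises over mock with plants as replicates and runs as blocks. First confirm without tissue that 2 µM peroxide reads similarly in this preparation and in water. I would then trust the comparison, although only for the larger elicitors.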